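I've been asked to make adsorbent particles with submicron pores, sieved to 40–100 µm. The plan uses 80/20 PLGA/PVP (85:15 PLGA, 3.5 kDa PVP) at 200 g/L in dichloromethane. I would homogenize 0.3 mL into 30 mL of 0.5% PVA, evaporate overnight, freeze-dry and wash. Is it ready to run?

So little oil pushes hardening towards top speed, and forcing a formation step can cost product. Gourd seeds soaked in dense Agrobacterium, for instance, yield fewer gene-silenced seedlings than those in a thinner suspension, possibly through stress.

My ratio is 1% v/v, at or below dichloromethane saturation, where PVP domains may be frozen while tiny. That only hurts someone who needs micron-scale pores. They would have to work above saturation, at 2–2.5%, and stop short of 3%, where pores dwindle again.

But my request is for submicron pores, which is exactly what this blend gives at 1%. I'll keep 0.3 mL in 30 mL and run the plan as written.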